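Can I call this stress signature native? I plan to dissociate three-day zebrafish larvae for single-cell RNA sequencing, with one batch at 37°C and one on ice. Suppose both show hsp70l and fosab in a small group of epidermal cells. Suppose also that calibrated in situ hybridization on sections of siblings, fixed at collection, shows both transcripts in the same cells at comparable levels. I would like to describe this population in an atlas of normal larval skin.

Yes, on those suppositions you can, and the sections are the reason.

Stress transcripts deserve suspicion when the only evidence for them comes from cells that were alive during digestion. Warm dissociation switches on stress genes in zebrafish larvae. Larvae digested on ice make less new RNA but still transcribe heat shock genes, most likely in reaction to the procedure. Two preparations can therefore agree on something the intact animal never expressed. With only your two suspensions, you would need a comparison with immediately homogenized larvae, perhaps with 4-thiouridine labeling to identify RNA made during digestion.

Your sections already supply the intact comparison. Those siblings were fixed at collection, so their cells had no opportunity to respond to a digest. The transcripts are nevertheless there, in the same cells and in comparable amounts. That answers both whether the expression existed beforehand and whether preparation substantially inflated it.

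The ordinary workflow will do:

1. Apply your usual filters for empty droplets, damaged cells and doublets.
2. Normalize and cluster with your standard settings, leaving hsp70l and fosab in the data. Regressing them out would discard real biology.
3. Identify the population by its epidermal markers, and report the two stress transcripts as features of those cells.
4. Present the sections beside the sequencing results, and cite them as your evidence for expression in the animal.
5. State in the methods that the siblings were fixed at collection, and keep the claim to the transcripts and cells you examined.

You have no need for a labeling experiment or a different digestion to support this description. Keep your protocol, and enter the population in the atlas as epidermal cells that natively express hsp70l and fosab.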